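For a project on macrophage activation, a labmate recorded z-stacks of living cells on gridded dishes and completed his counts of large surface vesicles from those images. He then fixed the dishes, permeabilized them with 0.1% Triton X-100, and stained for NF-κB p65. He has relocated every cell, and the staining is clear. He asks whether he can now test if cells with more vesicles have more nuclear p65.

He should match each cell's live vesicle count to its nuclear p65 signal and proceed with the analysis. Routine Triton causes trouble when large external vesicles are counted after staining, because it can remove them from fixed cells and depress the tally. His counts came from living cells, before any detergent was added, so later losses cannot change them. The stain only has to report a protein within the cell, and 0.1% Triton is a normal choice for that job. His protocol can stand as it is.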